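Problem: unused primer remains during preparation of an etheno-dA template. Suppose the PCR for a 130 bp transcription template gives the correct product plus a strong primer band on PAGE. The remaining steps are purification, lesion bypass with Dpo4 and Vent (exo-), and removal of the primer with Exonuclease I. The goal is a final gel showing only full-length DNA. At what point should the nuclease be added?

Add it only after a second column. Pipetting Exonuclease I into the finished bypass mix at 37 °C can turn a primer problem into a dimer problem, because duplex primer dimers can form while polymerases and dNTPs are present, and they resist digestion. This warning reflects practical experience, not side-by-side testing. Your strong primer band rules out direct addition. Immediately after bypass, remove the polymerases and dNTPs on silica, transfer the DNA into magnesium-containing exonuclease buffer, and digest with 0.5 µl of heat-labile enzyme per 100 µl for 4 min at 37 °C.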